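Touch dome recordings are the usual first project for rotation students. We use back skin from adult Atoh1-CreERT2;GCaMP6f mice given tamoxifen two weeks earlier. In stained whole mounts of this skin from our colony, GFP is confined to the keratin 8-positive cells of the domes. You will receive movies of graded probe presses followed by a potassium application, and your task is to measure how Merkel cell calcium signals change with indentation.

The detail that matters is that GFP in this skin is restricted to cells carrying keratin 8, a Merkel marker. In adult palate and gingiva, the same driver can label mainly other epithelial cells, whose own pressure responses are then mistaken for Merkel activity. Our skin preparation lacks that stray label, so follow the ordinary procedure.

1. Align the frames and remove any that lose focus, because probe movement can change brightness without any change in calcium.
2. Outline each labeled cell body separately, since neighbors within a dome may respond differently.
3. Subtract background and compute (F − F0)/F0, using resting fluorescence as F0. This makes bright and dim cells easier to compare.
4. Keep cells that respond to potassium and recover between presses, so that damaged cells do not distort the result.
5. Plot peak signal against indentation and summarize by animal, because cells from one mouse are not independent.
6. Report the curves as Merkel cell responses, since the existing staining supports that identity.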